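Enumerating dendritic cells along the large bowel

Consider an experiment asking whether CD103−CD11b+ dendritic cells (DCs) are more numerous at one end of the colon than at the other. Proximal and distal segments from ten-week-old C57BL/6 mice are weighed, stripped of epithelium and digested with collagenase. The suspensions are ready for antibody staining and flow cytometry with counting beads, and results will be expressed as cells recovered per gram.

An accurate comparison requires two markers beyond the customary panel, CD14 and CD26. Nearly a third of the customary CD64−CD24+CD103−CD11b+ population bears CD14. Some of these cells are DCs, but others are macrophages that display none of the familiar identifiers CD64, F4/80, CD88 and CX3CR1. Both kinds are abundant distally, and the macrophages are prominent proximally as well. Exclusion by CD64 thus inflates counts, exclusion by CD14 depletes them, and either error can distort a regional comparison.

After Ly6C+, CD64+ and CD88+ cells are removed from live, lineage-negative CD45+MHCII+ events, the CD11c+CD24+CD103−CD11b+ population is examined on a CD14 versus CD26 plot. Quadrants are positioned with staining controls and two internal standards, CD103+ DCs (CD14−CD26+) and conventional macrophages (CD14+CD26−). Both CD26+ quadrants count as DCs, while the CD14+CD26− quadrant contains the atypical macrophages. For every segment, the parent count is multiplied by its own measured DC fraction and divided by tissue weight.

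This scheme reflects one laboratory's work and is untested in inflamed or human tissue. Sorting for morphology and zymosan uptake offers a local check.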